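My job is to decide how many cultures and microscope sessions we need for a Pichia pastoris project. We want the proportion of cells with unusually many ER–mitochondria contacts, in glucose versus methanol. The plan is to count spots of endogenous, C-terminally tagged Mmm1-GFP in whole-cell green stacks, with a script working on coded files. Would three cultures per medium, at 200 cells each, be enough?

Observer bias would be most people's concern, but automated counting of coded files deals with that.

I'm less comfortable that everything carrying one label gets the same name, in a species and medium where we haven't checked it. Whatever else takes up a label joins the count, and replication just measures the mixture more precisely. Astrocytes sorted from mouse brain by accepting all ACSA-2 staining come with neuronal and vascular RNA, possibly because astrocyte membrane clings to other material.

My contaminant would be Mmm1 clustered away from mitochondria. In Saccharomyces, about a quarter of tagged cells have such foci, without detectable ERMES partners, though growth and averages can pass as normal. Their cause is unknown, so I can't assume that Pichia has them, or has them equally in both media. If it does, extra spots would push cells over our cutoff and could fake an effect of methanol.

I can't settle replication until the count is trustworthy. I'll book a pilot in both media, using endogenously tagged Mdm12 or Mdm34 and a matrix marker, with slices every 0.2–0.3 µm. Only foci adjoining mitochondria in individual slices will count. Should we keep Mmm1, I'll apply that test to every focus, preferably with a second subunit, and record exclusions for each medium. Then I'll set the number of cultures from the variation in those verified counts.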